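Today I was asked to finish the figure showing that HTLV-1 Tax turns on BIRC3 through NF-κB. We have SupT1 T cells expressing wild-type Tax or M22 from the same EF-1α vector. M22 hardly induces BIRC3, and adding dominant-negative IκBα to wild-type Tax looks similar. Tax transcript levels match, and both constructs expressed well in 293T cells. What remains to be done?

Tax protein can become unstable in T cells lacking NF-κB activity, so both manipulations might simply leave less inducer. Matching transcripts and 293T expression cannot exclude that. Findings differ among labs, so I'll quantify Tax in these SupT1 cultures.

If it's low, I'll dilute wild-type plasmid with empty vector and chart uninhibited BIRC3 induction against Tax protein. Then I'll divide each sample's fold change minus one by the Tax-matched fold change minus one, provided the latter clearly exceeds zero. Only a ratio well under one would support placing NF-κB downstream.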